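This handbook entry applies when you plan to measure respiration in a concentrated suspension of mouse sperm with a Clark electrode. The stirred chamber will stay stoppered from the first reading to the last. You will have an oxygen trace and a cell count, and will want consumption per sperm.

1. Expect oxygen to run down. That expectation misleads in a Seahorse XFp, where the temporary chamber reopens and dense sperm suspensions recover their oxygen between readings. Your chamber stays stoppered, so nothing replenishes it.
2. Fit the early, linear decline and subtract background drift, because respiration eventually becomes limited by oxygen.
3. Multiply that rate of decline by the full chamber volume, because every cell contributes. Divide by the total sperm count as usual, and report that value.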